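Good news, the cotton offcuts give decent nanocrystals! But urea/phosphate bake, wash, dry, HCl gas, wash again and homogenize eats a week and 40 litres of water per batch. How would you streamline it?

Good to hear the offcuts work! I'd try reversing the order: HCl gas on the air-dry cotton, a brief rinse, then urea/phosphate, bake, one thorough wash and homogenize. Uncharged cotton drains quickly, so you only wash the swollen, charged material once. Rinse to about pH 5, since residual acid and sugars brown in the oven, and mix the reagents straight into the damp cake. Dry it in thin layers at 60 to 70 °C before your usual bake.

For the water, use three or four stirred washes at about 10 mL per gram, pressing or centrifuging hard between them. Save the later rinses for the next batch's early ones, and reserve fresh deionized water for the end. Stop at about 50 to 100 µS/cm. Two or three days and half the water is a reasonable target.

Try 5 to 10 g first, comparing yield, charge and colour with your current product. If the powder is awkward or quality drops, keep your present order, use the same rinse recycling, and press and fan-dry to save time.

In your present order, you can also drop the first wash and drying, provided you bake until mass loss levels off, roughly two to three days at 105 °C with ventilation. Undercured, unwashed cotton can blacken instantly and irreversibly in HCl gas even when dry and white, apparently from urea residues. Let it regain room moisture, test a pinch in the gas, and bake the rest longer if it blackens.

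Either way, shred the offcuts to a few millimetres first, which speeds up soaking, washing and drying.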